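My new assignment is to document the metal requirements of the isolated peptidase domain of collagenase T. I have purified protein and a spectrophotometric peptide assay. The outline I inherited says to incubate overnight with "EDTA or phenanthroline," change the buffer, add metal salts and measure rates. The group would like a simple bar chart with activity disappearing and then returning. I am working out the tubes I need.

The word "or" is what stops me. With this domain, those reagents lead to different outcomes. Activity lost to EDTA returns when zinc and calcium are supplied together. Activity lost overnight to phenanthroline stays lost with either or both, which could fool me into doubting the zinc requirement.

So I'll specify 10 mM EDTA at 4 °C, plus a mock. After desalting, each gets split four ways: nothing, 10 µM ZnCl₂, 10 mM CaCl₂ and both. That makes eight tubes, held cold for 30 minutes and assayed in matching buffers. The mock with both salts defines full activity.

I should also warn the group that activity won't disappear. A sizeable share persists after a whole night, possibly because some molecules close around their metals. A rescue of a few fold counts as success. Instead of stripping repeatedly, I'll add a ninth tube of stripped enzyme assayed in 1 mM EDTA for my lowest bar.

Experience elsewhere is mixed, so I'll first pilot both chelators with all four additions and see which permits recovery here.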